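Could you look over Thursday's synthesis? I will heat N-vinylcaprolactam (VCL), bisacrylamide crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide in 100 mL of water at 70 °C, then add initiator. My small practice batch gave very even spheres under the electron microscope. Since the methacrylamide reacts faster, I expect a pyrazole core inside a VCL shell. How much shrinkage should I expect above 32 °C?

Expect little or none. At that batch loading, your comonomer can shut VCL out and form nearly pure comonomer spheres, which look just as even. Dialyze and dry some of the practice batch, measure its composition by proton NMR against an internal standard, and size the remaining dispersion at 20 and 50 °C. Missing poly(VCL) signals and an unchanged diameter mean that no shell formed. On Thursday, use a long-spacer pyrazole methacrylate if you can. Otherwise, add your comonomer about three minutes after initiating VCL and crosslinker, and remeasure composition, because the delay only reduces enrichment.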